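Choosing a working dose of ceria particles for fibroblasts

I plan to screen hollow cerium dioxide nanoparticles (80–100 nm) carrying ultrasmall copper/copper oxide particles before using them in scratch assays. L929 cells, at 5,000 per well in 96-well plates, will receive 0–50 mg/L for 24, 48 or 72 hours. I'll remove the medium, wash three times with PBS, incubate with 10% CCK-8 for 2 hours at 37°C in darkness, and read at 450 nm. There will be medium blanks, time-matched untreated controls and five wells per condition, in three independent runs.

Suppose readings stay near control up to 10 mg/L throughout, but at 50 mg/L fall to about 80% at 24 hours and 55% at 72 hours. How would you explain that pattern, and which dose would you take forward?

I start with what CCK-8 measures: cellular reducing activity converts WST-8 to a soluble orange formazan. A lower reading means fewer cells, less activity per cell, or both.

Could retained particles produce this pattern in healthy cells? Washing will not remove internalised material, and a medium blank will not correct for it. However, 50 mg/L in an assumed 100 μl is only 5 μg per well before three washes. Ceria absorbs mainly in the ultraviolet, and any absorption or scattering at 450 nm would raise the reading, slightly hiding toxicity. Redox interference could lower it, but the residue would have to suppress nearly half the signal while largely confined within cells, away from the extracellular dye. I think that unlikely. Reading washed, treated wells before colour develops, and testing particles with preformed formazan, would cheaply check both effects.

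Could crowding hide harm at 10 mg/L? Controls may approach confluence by 72 hours, letting slightly slowed cultures catch up. But the agreement at 24 and 48 hours argues against substantial hidden toxicity, and the assay clearly still resolves a deficit at 72 hours.

I would read this as dose- and time-dependent cytotoxicity or growth inhibition at 50 mg/L, plausibly from accumulating particles, copper release and oxidative stress. The 55% need not mean that 45% died, since slower proliferation would also widen the gap. I would take 10 mg/L into the scratch assays as the highest dose shown to be tolerated, keeping the medium, serum and dose per unit area comparable.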